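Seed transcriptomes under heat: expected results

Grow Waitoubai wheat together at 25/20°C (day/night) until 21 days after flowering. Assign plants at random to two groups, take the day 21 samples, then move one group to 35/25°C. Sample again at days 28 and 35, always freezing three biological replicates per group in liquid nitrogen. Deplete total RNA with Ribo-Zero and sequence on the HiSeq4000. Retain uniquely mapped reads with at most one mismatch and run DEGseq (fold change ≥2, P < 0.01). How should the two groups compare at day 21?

The two groups should have essentially the same transcriptome at day 21. They are the same cultivar, grown together, assigned at random and sampled before either has been heated. Their replicates should correlate closely and intermingle in a clustering or principal component plot, with fold changes centred on one.

Could the processing create a difference? Ribo-Zero depletion can leave varying amounts of ribosomal RNA, which mainly changes usable sequencing depth and is handled by normalisation. Strict, unique mapping will discard some reads in hexaploid wheat, because the three subgenomes carry very similar gene copies and Waitoubai may differ from the reference. However, both groups have the same genome and pass through the same procedure, so a gene undercounted in one is equally undercounted in the other. To separate the groups, a bias would have to act on them differently, and nothing described would make it do so.

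The statistical calling will contribute some background. DEGseq models read-sampling noise and understates variation between biological replicates, so its P values are optimistic. The twofold threshold removes many small fluctuations, but among tens of thousands of expressed genes, some will still pass, particularly those that are weakly expressed or vary from plant to plant. These calls should scatter in both directions, without a coordinated induction of heat shock genes. They affect the length of the gene list without making the samples separate by group.

The straightforward expectation holds. At day 21 the groups should be closely matched, with no heat signature and only a background of chance calls. That comparison gives a useful measure of noise against which to read days 28 and 35, when the heated seeds should diverge from their controls of the same age.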